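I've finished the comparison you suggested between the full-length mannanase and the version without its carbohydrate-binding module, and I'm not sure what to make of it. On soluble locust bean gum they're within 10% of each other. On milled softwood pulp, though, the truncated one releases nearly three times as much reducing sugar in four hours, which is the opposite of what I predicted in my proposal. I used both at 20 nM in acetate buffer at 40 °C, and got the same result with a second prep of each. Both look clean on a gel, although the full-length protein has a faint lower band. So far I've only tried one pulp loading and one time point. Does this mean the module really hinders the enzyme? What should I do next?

It may well hinder it under these conditions. Most likely the module holds the enzyme on cellulose or lignin, away from the mannan, while the truncated form keeps moving. The smaller protein may also reach more pores. Matching gum activities and repeat preps make bad protein unlikely, and the faint band is probably linker cleavage, which would if anything shrink the difference.

I'd take these steps next:

1. Measure binding. Incubate each enzyme with pulp for 30 minutes, spin, and assay the supernatant on gum against no-pulp and no-enzyme controls. Repeat with microcrystalline cellulose to see whether cellulose alone captures it.
2. Preblock the pulp with 1 mg/ml BSA. If the gap closes, nonspecific binding, probably to lignin, is implicated. Specific cellulose binding should largely persist.
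3. Sample at 0.5, 1, 2, 4 and 24 hours with about 0.1, 0.5 and 2% pulp. Modules often help most at low solids, so your prediction could still hold there. A higher final plateau for the truncated form would suggest better access.
4. Try 5, 20 and 100 nM enzyme. A gap that narrows at high doses suggests saturable trapping.

Start with the first two, which fit into a day. If they implicate the module, a binding-site mutant would separate binding from size. For now, report that removing it increases sugar release at this loading.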